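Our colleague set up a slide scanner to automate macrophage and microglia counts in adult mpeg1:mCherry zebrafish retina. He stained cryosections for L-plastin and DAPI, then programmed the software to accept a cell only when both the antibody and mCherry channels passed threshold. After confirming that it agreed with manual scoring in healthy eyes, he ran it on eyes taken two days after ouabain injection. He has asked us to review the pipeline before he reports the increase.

The mCherry condition should be removed and the scans analysed again. It looks like a safeguard, but in freshly lesioned retina it discards many L-plastin-positive cells with macrophage morphology. Nearly every leukocyte in a healthy eye carries both labels, so his validation could not have exposed this. The pipeline loses cells specifically from the injured group and understates the increase.

We recommend the following revision.

1. Keep the existing scans if the staining is sound. For repeats, use 5 µm sections, 30 minutes in 20% goat serum, titrated rabbit anti-zebrafish L-plastin overnight, a one-hour green or far-red secondary, and DAPI.
2. Select three or four non-adjacent sections from each fish. Draw the mask from the base of the outer nuclear layer to the base of the ganglion cell layer, using the boundary of dense DAPI where the ganglion cells are destroyed.
3. Accept any intact nucleus with surrounding L-plastin cytoplasm. Reject ingested pyknotic nuclei, and compare the output with manual counts in lesioned sections.
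4. Export 100 × count / length in µm, tracing length along the base of the outer nuclear layer. This gives cells per 100 µm and avoids the effect of swelling on area.
5. Store mCherry as a descriptive measurement, watching for red photoreceptor autofluorescence. Report 1 − (double-positive cells / L-plastin-positive cells) for each group. There is no established correction factor, so this is how he learns what the old rule lost.
6. Obtain specificity from Mpx and H&E staining of adjacent sections at every sampled time. He should find few neutrophils, which have banded or segmented nuclei, and mostly irregular, vacuolated cells containing debris. If so, the total approximates microglia plus macrophages. If not, he should subtract neutrophil density or label the result as total leukocytes.

Amplifying mCherry with an antibody is untested as a remedy and should not replace these changes.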